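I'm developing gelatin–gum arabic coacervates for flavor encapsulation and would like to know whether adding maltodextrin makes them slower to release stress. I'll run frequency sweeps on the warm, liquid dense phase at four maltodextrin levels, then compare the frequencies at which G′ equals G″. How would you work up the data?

Check for two relaxation modes first. When their times differ at least fivefold, the crossing drifts toward the faster one once its viscosity tops about a quarter of the slower one's.

Fit each sweep to G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σηᵢω/(1 + ω²τᵢ²), where ηᵢ are viscosities, τᵢ are times and ω = 2πf. Try one term, then two, inspecting residuals because your material might need more. Wherever two fit well and clearly better, and the longer time far exceeds 1/ω at the crossing, compare formulations by that time and its uncertainty.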